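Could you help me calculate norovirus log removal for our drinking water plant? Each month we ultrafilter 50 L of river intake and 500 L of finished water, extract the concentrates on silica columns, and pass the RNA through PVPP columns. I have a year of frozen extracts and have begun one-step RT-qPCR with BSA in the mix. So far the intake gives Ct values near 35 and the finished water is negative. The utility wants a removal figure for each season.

Secure the concentrations before taking their ratio. Humic substances can survive both columns and suppress the two waters unequally, and BSA alone may barely help.

Rerun with T4 gene 32 protein (gp32) at 25 ng/µL plus non-acetylated BSA at 400 ng/µL. For 100 reactions of 25 µL, add 6.25 µL of 10 mg/mL gp32 and 50 µL of 20 mg/mL BSA to the master mix. Use 5 µL of template, and run standards in that mix too. Gp32 probably assists reverse transcription and can recover five or more cycles, potentially shifting your answer by over a log.

Evidence is limited and laboratories disagree, so first spike norovirus RNA into your worst extracts and clean water. Test no additive, each protein, and both in triplicate on one plate. Keep whichever gives the fewest failures and least delay.

Then spike-check every sample, including clear finished water, allowing for native virus. Dilute or repurify anything over two cycles late, and retest.

Calculate removal as log10(intake/finished), using recovery-corrected copies per litre. Uninhibited finished-water negatives give a minimum removal, while inhibited negatives are inconclusive.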